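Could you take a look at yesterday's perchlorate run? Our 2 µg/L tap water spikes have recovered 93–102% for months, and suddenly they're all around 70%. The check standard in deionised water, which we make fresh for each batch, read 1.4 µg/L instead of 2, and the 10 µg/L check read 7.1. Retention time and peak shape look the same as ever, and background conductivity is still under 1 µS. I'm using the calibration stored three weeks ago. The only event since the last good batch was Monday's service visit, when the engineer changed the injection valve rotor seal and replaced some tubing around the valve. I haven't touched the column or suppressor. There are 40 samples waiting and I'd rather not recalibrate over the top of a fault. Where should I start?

Start with the sample loop. Both standards and the spikes read about 70%, with retention and peak shape unchanged, which strongly suggests you are injecting about 30% less since Monday.

1. The loop may have been replaced with a shorter or narrower one. Check its label, length and bore, and ask the engineer exactly what was changed. Refit the original or one of the specified volume.
2. The loop may not be filling, because longer inlet tubing uses up the sample or a loose fitting draws air. Inject the 10 µg/L check with twice the usual load volume, ideally at least three loop volumes plus the transfer line. If the response rises, restore the tubing, remake the fittings or update the autosampler's transfer volume. If it stays at 70%, suspect the loop size.
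3. The rotor seal may be wrong or badly seated. Look for weeping or unexpected flow to waste, and call the engineer back if you find either.

If all three look right, try a standard from an independent stock, since your checks and spikes may share one.

After the fix, run a blank, replicates of both checks and a spike. If they meet your usual limits, run the samples and repeat yesterday's. Recalibrating is legitimate for a smaller loop that fills reproducibly, provided you reverify your reporting limit.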